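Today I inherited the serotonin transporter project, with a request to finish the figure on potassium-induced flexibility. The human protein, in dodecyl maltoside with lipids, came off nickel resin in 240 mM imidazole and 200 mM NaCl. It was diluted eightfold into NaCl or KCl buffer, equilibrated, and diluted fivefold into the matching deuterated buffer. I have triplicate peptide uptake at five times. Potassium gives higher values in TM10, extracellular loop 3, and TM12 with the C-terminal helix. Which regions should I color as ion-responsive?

First I need to know what was in those tubes. Imidazole was 240/8 = 30 mM during equilibration and 240/40 = 6 mM during labeling. The potassium samples also held 25 mM and then 5 mM sodium.

My instinct says that imidazole subtracts out because both arms had the same amount. But that assumes both states react alike. With this transporter, imidazole can raise exchange in K+ while doing little in Na+, and my regions are among the susceptible ones. More replicates would just reproduce the bias, and a sodium-only control could look perfectly clean.

So the main job is to get protein without imidazole. I will dialyze a fresh preparation into each ion buffer, keep detergent and lipids as they were, and check inhibitor binding.

To interpret the inherited data, I need four conditions: Na+ and K+, each alone and each with imidazole restored to 30 mM for equilibration and 6 mM for labeling. I must match the pH after adding it.

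For each peptide and time, I will take the uptake difference ΔD = D(K+) − D(Na+). Subtracting the clean ΔD from the add-back ΔD gives the bias. With independent triplicates, its standard error is √[(s₁² + s₂² + s₃² + s₄²)/3], where each s is one condition's standard deviation. I want effects that clear my own error, ideally at successive times.

I will color only what persists without imidazole. If TM10 goes quiet after dialysis and comes back on add-back, that signal depends on imidazole. I should not discard regions by name, though, since loop 3 and the intracellular end of TM12 can respond to potassium itself. The evidence is narrow and gives me no mechanism or correction factor to borrow.

Until these runs are done, the legend will give the uptake changes and residual concentrations and say that the cause is unresolved.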